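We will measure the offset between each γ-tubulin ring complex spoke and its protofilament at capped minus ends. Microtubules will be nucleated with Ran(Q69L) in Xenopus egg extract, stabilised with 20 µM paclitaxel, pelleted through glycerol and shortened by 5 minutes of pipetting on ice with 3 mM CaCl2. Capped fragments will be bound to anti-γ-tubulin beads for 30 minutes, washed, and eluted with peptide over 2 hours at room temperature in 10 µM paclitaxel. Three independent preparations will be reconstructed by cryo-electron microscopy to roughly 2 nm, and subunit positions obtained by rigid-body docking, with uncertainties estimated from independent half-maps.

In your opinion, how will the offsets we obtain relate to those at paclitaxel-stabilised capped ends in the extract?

Paclitaxel-stabilised microtubules largely resist brief cold and calcium, and the shortening that does occur comes from breakage and subunit loss at exposed ends. The capped minus end is protected by the ring, so the procedure mainly removes distant shaft while retaining the junction you want to measure.

Could pipetting bend that junction out of register? Drag accumulates along a microtubule, so tension and bending stress are greatest well inside its length and fall towards zero at a free end. A cap only about 30 nm across bears very little load. Any elastic distortion would also relax long before the 2.5 hours of binding and elution were over. To bias the map, shear would have to leave a lasting, similar rearrangement in a large fraction of caps, which is implausible under these conditions.

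I expect your offsets to match those at paclitaxel-stabilised capped ends in the extract, within the docking uncertainty. Whole subunits can be positioned more precisely than the 2 nm resolution, so displacements that exceed the half-map errors and recur across preparations can be read as features of the junction.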